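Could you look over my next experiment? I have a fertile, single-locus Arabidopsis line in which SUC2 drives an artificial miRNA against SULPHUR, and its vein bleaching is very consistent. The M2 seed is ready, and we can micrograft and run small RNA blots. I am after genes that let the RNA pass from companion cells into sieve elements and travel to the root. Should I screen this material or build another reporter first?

Most people would sow the seed they have and pick plants with weaker vein bleaching, and that is what you should do. SUC2 becomes misleading when the question concerns secondary plasmodesmata, because delivery through the phloem can sustain halos despite poor local spread. That question calls for an epidermal source. You are studying phloem entry and transport themselves, so your reporter already releases the RNA in the right place.

Grow the M2 beside the parent, photograph them at the same age, and retain seedlings with reduced halos. Confirm the phenotype in their progeny. Then graft mutant and parental scions onto rootstocks lacking the reporter, and measure amiRNA on both sides of the union.

Divide rootstock abundance by scion abundance for each graft. A plant that merely makes less RNA should have roughly the parental ratio, whereas a lower ratio suggests impaired entry or transport. Check that AGO1 loading is unchanged, and begin mapping the lines whose transmission is reproducibly poor. You do not need a new construct.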